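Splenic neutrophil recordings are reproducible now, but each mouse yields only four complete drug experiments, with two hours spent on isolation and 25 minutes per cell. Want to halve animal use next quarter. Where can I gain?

Your biggest gain is probably using more of each preparation. Four experiments take only 100 minutes, and a mouse supplies far more neutrophils than you can patch, so reaching eight depends on usable rig time and success rate. For a week, log whether each attempt ends in a failed seal, a lost cell or deteriorating cells, then prioritize accordingly.

1. Share each preparation across two rigs or two shifts. If a colleague is available, this alone could double output without changing your method.

2. Extend the recording window. Keep the stock cool in calcium- and magnesium-free buffer with glucose and 0.5% BSA, and plate a fresh aliquot every 30 to 45 minutes. Compare early and late current density and drug responses to establish how long it lasts.

3. Shorten isolation. Negative magnetic selection can take under an hour, and you can prepare the rig and pull pipettes beforehand so that fresh cells never wait.

4. Lose less time per cell. Abandon cells with poor seals or unstable baselines within three minutes. Use local perfusion, track the drug with one repeated test pulse, and run full voltage families only before and after. Around 15 minutes may be realistic if the drug acts quickly, and cumulative dosing gives more per cell if time-matched vehicle controls hold steady.

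5. Take spleens from suitable untreated mice that colleagues are already culling, matched for strain, age and sex. Each one replaces a dedicated animal.

If cell survival remains limiting, try bone marrow from the same mouse, with some held overnight in G-CSF. Maturity and priming differ, so validate it against spleen and analyze it separately. Differentiated HL-60 or PLB-985 cells can cover dose finding.

I'd start with shared preparations and fresh aliquots. Check your power calculation too, because eight cells from one mouse don't replace two independent mice. Testing vehicle and several drugs within each animal is what turns extra recordings into fewer mice.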